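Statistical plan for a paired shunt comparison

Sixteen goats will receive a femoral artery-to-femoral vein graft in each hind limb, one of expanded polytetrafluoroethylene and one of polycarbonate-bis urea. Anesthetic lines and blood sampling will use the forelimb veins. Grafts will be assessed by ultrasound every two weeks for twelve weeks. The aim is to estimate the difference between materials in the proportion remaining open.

The comparison will be made within animals. Pairing becomes a hazard to the brain when goats have carotid-to-jugular grafts on both sides: some develop narrowing of both jugulars and brain swelling within roughly four weeks and need euthanasia. Findings differ by laboratory, which is why groups using that layout should check their own animals. Our grafts are in the hind limbs, and the neck vessels are untouched. They neither obstruct drainage from the head nor divert blood from the carotids, so this hazard calls for no redesign or added monitoring.

Material will be randomized to side, with eight goats in each arrangement. A graft will count as open when Doppler ultrasound shows flow through its length. We will tabulate goats with both grafts open, neither open, or only one of the two materials open at twelve weeks. The paired difference in proportions will be reported with a 95% confidence interval and an exact McNemar test. Every implanted graft will be accounted for, including those in animals withdrawn early.

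All sixteen goats will receive both grafts, with routine postoperative care and the scheduled scans.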